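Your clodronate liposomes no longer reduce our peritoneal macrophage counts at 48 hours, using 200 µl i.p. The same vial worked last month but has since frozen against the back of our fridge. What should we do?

Freezing has most likely damaged the liposomes, so please replace that vial. Ice disrupts the lipid membranes and lets the clodronate leak out. Free clodronate enters cells poorly and is cleared quickly, so macrophages no longer receive a lethal dose. The suspension can still look normal, and neither remixing nor injecting more will make it reliable. Replace your control liposomes too if they froze alongside it.

Store the new vial at 4 to 8°C, in a box on a middle shelf, away from the back wall and cold air outlet. A minimum and maximum thermometer beside it will catch overnight dips. Before dosing, let it reach room temperature and invert gently until evenly mixed. Liposomes settle in the syringe as well, so remix just before each injection.

Your 200 µl dose worked before, so keep it. Before a full experiment, give three mice the new clodronate liposomes and three control liposomes, then lavage at 48 hours. Compare absolute numbers of live CD11b-positive, F4/80-high cells, ideally with TIM4 or ICAM2. You would typically expect that population to fall by around 90% or more. Gate out monocytes, neutrophils and eosinophils, since incoming cells can hide good depletion in a broad myeloid gate.

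If fresh material also disappoints, the pattern will help. Occasional undepleted mice suggest injections into gut, fat or under the skin, or uneven mixing, so review the technique. If every mouse fails, check the gating against last month's files, then send us the batch number, arrival condition and plots.

Treat any experiments dosed since the freeze as undepleted or unreliable, and repeat them in fresh mice, as the original animals have already been exposed to lipid and free drug. Last month's results are unaffected.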